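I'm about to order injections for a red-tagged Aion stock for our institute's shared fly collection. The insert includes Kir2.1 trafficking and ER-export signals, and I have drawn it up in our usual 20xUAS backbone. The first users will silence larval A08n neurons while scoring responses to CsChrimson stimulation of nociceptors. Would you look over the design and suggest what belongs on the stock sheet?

Build it at 5xUAS, for example in pUAST-attB at attP2. That level silences. At 20xUAS, Aion with these signals in A08n impairs nociceptive responses before activation, which users could miss because blue light still inhibits.

Put these instructions on the sheet: "Compare unactivated, retinal-fed larvae with driver-only and effector-only controls. If they differ, eliminate stray light, give 595 nm closing light and test again. Tighten light control if that helps. If it doesn't, try lower expression and repeat. With matching baselines, verify inhibition and recovery, and use the stock."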